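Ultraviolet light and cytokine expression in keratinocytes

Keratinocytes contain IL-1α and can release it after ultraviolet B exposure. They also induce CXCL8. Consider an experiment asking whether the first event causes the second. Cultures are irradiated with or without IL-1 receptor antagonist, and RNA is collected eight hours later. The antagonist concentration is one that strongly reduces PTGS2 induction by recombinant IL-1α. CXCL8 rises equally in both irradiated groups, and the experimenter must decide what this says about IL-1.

The result cannot be interpreted until the antagonist has been tested against IL-1α-induced CXCL8. Each gene downstream of a receptor has its own dose-response curve. An antagonist can move one transcript down its steep region while another remains on its plateau, so even an indispensable mediator may show no partial effect. A gene that saturates at one fiftieth of the prevailing ligand concentration starts to fall only after about 98% of the activity is removed. Sensitivities vary with cell type and must be measured locally.

1. **Establish both curves.** Apply serial dilutions of IL-1α and measure CXCL8 and PTGS2 at eight hours. Continue until CXCL8 induction vanishes, which may take concentrations below a picogram per milliliter.

2. **Calculate the requirement.** Competition makes ligand concentration L behave like L/(1 + B/K), where B is the antagonist concentration and K its dissociation constant. This value must be low enough to barely induce CXCL8. Interpolating inhibited PTGS2 expression on the PTGS2 curve gives an empirical estimate of it.

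3. **Set the dose on CXCL8.** Select an IL-1α challenge that induces CXCL8 fully and encompasses plausible exposure after irradiation. Titrate the antagonist until CXCL8 approaches its resting level without toxicity. The meaning of any negative result rests on this step.

4. **Include six conditions.** Treat sham, irradiated and IL-1α-stimulated cultures with either antagonist or its vehicle.

5. **Seek separate confirmation.** Knock down IL1A and quantify the protein in cells and medium. A partial knockdown may leave enough to saturate CXCL8. An effect of knockdown alone may reflect insufficient receptor blockade, intracellular IL-1α activity or off-target silencing.

When the antagonist prevents CXCL8 induction by IL-1α but spares induction by ultraviolet light, the data support independence from the IL-1 receptor under the conditions tested. When that control is absent or unsuccessful, report that induction was not reduced, that sufficient blockade was not established, and that a role for IL-1 cannot be excluded.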